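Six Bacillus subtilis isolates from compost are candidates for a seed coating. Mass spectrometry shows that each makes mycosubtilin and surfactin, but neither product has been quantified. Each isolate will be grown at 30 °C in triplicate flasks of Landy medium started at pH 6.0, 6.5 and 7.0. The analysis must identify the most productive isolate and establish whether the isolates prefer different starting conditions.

All comparisons among isolates and pH levels will be made in 100 mM MOPS as the sole added buffer. Although MES would steady the acidic cultures slightly better, at that concentration it can remove some four fifths of the mycosubtilin yield and much of the surfactin. An isolate sensitive to MES would then appear to prefer neutral pH.

Little is known about how this sensitivity varies among strains. Each isolate will therefore also be grown unbuffered and in 100 mM MES, both starting at pH 6.5. These flasks will be excluded from the ranking. Normal growth with less product than the unbuffered control will flag possible buffer inhibition.

Sampling for pH, dry mass and both compounds will occur twice daily for three days, continuing wherever concentrations are increasing. This captures late surfactin accumulation and any rise and fall in mycosubtilin.

Each isolate will be judged at its own best pH and harvest time, using titer, specific productivity and product ratio. A pH preference will be reported only after the recorded drift has been examined.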